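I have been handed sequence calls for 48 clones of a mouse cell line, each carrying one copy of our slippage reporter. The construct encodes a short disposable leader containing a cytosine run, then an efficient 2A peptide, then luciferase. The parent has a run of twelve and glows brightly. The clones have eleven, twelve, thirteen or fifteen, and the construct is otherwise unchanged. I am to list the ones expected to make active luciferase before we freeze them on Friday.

Twelve and fifteen are in frame, so my first thought is to put both on the list. Is there any reason to hold back the fifteens? There would be if the run encoded part of the enzyme. Three additional bases would then insert a residue into the working protein, which can be enough to inactivate it, and I would leave that length unresolved until it had been tested.

Here the run sits in the leader, ahead of the 2A peptide. The leader and luciferase separate during translation, so the extra residue leaves with the disposable piece. The released luciferase has the same amino acids whether the run is twelve or fifteen bases long. What the run decides is whether ribosomes reach it in the correct frame.

Ordinary frame scoring will do, then. I will mark twelve and fifteen ON, mark eleven and thirteen OFF, and give the predicted active fraction as the ON count over 48. The list can go out today.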